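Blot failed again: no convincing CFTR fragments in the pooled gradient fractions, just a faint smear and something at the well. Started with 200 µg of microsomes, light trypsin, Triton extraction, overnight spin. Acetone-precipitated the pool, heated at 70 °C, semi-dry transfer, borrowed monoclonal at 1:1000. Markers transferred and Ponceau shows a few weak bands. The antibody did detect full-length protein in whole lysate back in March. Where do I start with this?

My best bet is too little CFTR, with much of that aggregated by acetone and heating. Skip the gradient until a small test works.

1. Blot 30 µg of untreated microsomes beside positive lysate, warming in sample buffer at 37 °C for 15 minutes. Use wet transfer. If both are blank, suspect the antibody or detection. If only the microsomes are, remake them.

2. Include a trypsin titration. Signal vanishing without fragments suggests epitope loss, so digest less or try an antibody against another domain.

3. Compare Triton supernatant and pellet. If CFTR stays in the pellet, try 1% DDM.

4. Acetone-precipitate and heat some extract as before, to see what that loses.

Then scale up to about 1 mg and blot individual fractions and the gradient pellet directly, since your pool may have missed the peak. Include the top fractions, in case the piece your antibody recognizes separates from the rest in detergent.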